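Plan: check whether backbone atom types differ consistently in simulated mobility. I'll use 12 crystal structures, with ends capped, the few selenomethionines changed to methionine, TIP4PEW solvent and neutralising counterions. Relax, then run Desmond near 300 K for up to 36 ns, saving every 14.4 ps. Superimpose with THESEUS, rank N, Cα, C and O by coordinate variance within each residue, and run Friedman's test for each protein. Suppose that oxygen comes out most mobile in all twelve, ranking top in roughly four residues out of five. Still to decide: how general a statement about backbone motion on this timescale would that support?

The comparison is among four atoms sharing a residue and a trajectory, so the issue is which errors affect them unequally.

Replacing selenomethionine could alter packing. However, sulfur and selenium are close in size, the change usually restores the natural residue, and only a few side chains are involved. Local changes would largely be shared by all four backbone atoms and could not plausibly put oxygen first in 80% of residues.

Force-field error does not cancel so readily. All twelve proteins share torsion and hydrogen-bond parameters, and overly easy peptide rocking would selectively inflate oxygen's variance every time. Yet oxygen lies furthest from the rocking axis, so almost any appreciable rocking favours it. Different parameters could readily change the margin and the four-in-five figure, but would have to suppress that motion drastically to change the leader.

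The result would support saying that, in folded proteins like these, simulated with this force field and TIP4PEW near 300 K, carbonyl oxygen is usually the backbone heavy atom with the greatest positional variance over tens of nanoseconds. Geometry makes the same ordering likely in real proteins, but twelve runs of one model do not independently verify that. The ranks establish neither amplitudes nor behaviour on slower timescales.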